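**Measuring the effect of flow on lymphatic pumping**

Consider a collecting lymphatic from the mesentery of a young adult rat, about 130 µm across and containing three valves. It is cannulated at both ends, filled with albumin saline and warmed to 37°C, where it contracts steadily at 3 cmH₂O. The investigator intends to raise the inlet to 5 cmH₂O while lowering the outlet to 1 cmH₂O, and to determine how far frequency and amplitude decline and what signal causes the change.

As described, this preparation will probably show no decline. Intact segments with three or four valves are rarely inhibited by a 4 cmH₂O gradient. Resistance rises with length, reducing flow and presumably the shear that releases nitric oxide.

Two remedies are available. The simpler is to cut a segment with only two valves, which will usually slow to about half its resting rate. Where length must be preserved, 1 mM L-arginine is included in the 0.5% albumin saline throughout the perfusion path. Most long segments then contract less often and less strongly, although this is an enhanced response and must be reported as such.

Identifying the signal requires different vessels. Because arginine and L-NAME compete for nitric oxide synthase, inhibition that persists in a supplemented vessel does not exclude nitric oxide. Unsupplemented two-valve segments are therefore challenged with flow, bathed in 100 µM L-NAME for 20–30 minutes, and challenged again. A concentration of 1 mM is unsuitable because it weakens contraction.

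These recommendations have a narrow experimental basis and should be piloted on each apparatus.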